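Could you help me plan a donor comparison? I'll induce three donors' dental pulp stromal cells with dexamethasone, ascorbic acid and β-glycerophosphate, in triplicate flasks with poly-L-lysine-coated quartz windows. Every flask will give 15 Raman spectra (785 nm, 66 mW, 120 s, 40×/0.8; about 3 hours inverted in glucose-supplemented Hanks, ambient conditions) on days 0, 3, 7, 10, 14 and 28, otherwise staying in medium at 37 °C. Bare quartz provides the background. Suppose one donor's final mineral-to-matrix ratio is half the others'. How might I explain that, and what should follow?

The likeliest explanation is that this donor's cells mineralise less, or later, provided the gap exceeds the variation between flasks. Pulp cultures differ in progenitor content, donor age, tooth maturity and passage history, so a twofold difference is plausible. Follow up with alizarin red or a calcium assay at day 28, then repeat the induction at matched passage and density, measuring alkaline phosphatase, RUNX2 and osteocalcin.

Your time course will help explain the difference. Average the spectra within each flask, giving three replicates per donor, and plot the phosphate band near 960 cm⁻¹ and your matrix band separately. Late-rising phosphate suggests delay, persistently weak phosphate suggests lower mineralising capacity, and normal phosphate with a stronger matrix band suggests more protein deposition.

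The measurements themselves are unlikely to create that gap. Cells absorb weakly at 785 nm, and 15 spots cover a tiny fraction of the culture. The five earlier sessions in Hanks total about 15 hours, roughly 2% of the experiment, with days for recovery and the same handling for every donor.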